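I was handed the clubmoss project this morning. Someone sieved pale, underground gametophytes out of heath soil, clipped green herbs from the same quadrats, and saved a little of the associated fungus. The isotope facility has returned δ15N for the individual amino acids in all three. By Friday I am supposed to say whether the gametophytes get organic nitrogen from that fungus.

I can't treat phenylalanine as a source marker. In fungus-fed plants it can climb 10–20‰ above the fungus while glutamic acid stays put, so their difference would look autotrophic. I'll keep them apart, calculating gametophyte minus quadrat herb mean, then gametophyte minus fungus, for each. I want both clearly beyond the herbs' scatter, with phenylalanine making the larger step from the fungus. Evidence for that step is thin, and clubmosses are an extrapolation, so I'll check whether our tissue was fungus-free and whether bulk isotopes agree before calling uptake supported.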